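In TissueCyte 2000 serial two-photon stacks of agarose-embedded tumours, neighbouring planes align within about 20 μm, while the first and last drift sideways from each other by up to a few hundred microns. Trusting a smooth-looking stack therefore risks mistaking drift for anatomical tilt. Aligning on the tissue itself cannot separate the two.

The blade pushing the block or stage at each cut is a possible cause. Stitching each plane independently from its image tiles may also add offsets. Drift can affect one lateral axis and spare the other, so measure both. Whether it occurs in other tissues or block-face instruments isn't established, so check there too before measuring angles, paths or shapes across many sections. Measurements within one plane, and volumes from summed section areas, need no drift correction.

To check, image one full-depth block containing spherical beads, since a sphere's cross-sections share one lateral centre at every depth. This is a workable recipe:

1. Embed fluorescent agarose beads about 90 μm across around the specimen, so that each spans several 15 μm sections. Aim for a few hundred per plane.
2. Segment the beads in each stitched plane. Fit a radially symmetric profile to find each centre and its uncertainty σ, rejecting poor fits.
3. Match beads between consecutive planes by nearest neighbour, keeping those seen in at least two physical sections.
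4. Solve for all plane offsets d together. For bead b in planes i and j, the residual is r = (x_bi − x_bj) − (d_i − d_j). Minimise Σr²/(σ_bi² + σ_bj²), fixing one plane's offset at zero. Repeat for y.
5. Plot the offsets and their uncertainties against depth, and compare beads on different sides of the specimen.

Let the offset plot decide what to do. If all the offsets are small against the precision you need, use that stack without drift correction. One good block does not clear later ones, so keep adding beads whenever shape across sections matters. If beads in different regions disagree, look for rotation, deformation or stitching errors, which a single shift cannot fix.

If beads on all sides shift together, subtract the offsets and check that beads left out of the fit no longer lean. That check misses any bias shared by all beads, and any movement of the tissue within the agarose. So if tilt is your result, confirm it against an independent reference.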